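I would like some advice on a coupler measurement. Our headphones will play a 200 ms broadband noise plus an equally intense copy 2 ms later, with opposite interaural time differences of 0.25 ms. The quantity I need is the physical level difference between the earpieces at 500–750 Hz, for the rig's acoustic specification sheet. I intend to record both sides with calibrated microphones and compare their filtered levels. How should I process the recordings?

Apply the same 500–750 Hz filter to both calibrated recordings, select the same time window, and calculate 20 log10 of the ratio of their root-mean-square amplitudes. State which earpiece is the numerator.

Relying on that band would be a problem if you were predicting perceived side, because at this delay people mostly hear the lead even where a band favors the lag. Your sheet asks only for the acoustic difference within the band, which holds wherever anyone hears the sound. Go ahead and report your single-band measurement.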